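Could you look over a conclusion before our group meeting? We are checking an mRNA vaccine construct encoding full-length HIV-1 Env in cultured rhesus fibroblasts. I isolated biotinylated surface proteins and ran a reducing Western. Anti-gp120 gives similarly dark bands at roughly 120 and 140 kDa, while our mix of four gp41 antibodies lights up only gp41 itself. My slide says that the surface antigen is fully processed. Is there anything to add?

Please change the slide to "gp120 plus probable uncleaved gp160." Your gp41 band establishes that some processing happens, but a mix that sees the free subunit well may still overlook precursor, and precursor can run at 140 kDa. With equally dark bands, "fully processed" could really mean about half.

The deciding experiment is a second blot with an antibody against the membrane-proximal external region. Use 2F5 at 2 µg/ml if your construct retains its epitope, alongside mock-transfected material and a matched amount of known gp160. Even a weak specific signal at 140 kDa, absent at 120, favors precursor. If the gp160 control fails, a negative tells you nothing.

Back this up with complete PNGase F digestion of denatured, reduced sample. Anti-gp120 should reveal products around 60 and 90 kDa if precursor is present. Preferential upper-band binding by the lectin GNA, at 2 µg/ml, adds support.

If these agree, estimate cleavage as lower/(lower + upper) using background-corrected, unsaturated anti-gp120 bands. This blind spot is known from just one clone, so your controls matter.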